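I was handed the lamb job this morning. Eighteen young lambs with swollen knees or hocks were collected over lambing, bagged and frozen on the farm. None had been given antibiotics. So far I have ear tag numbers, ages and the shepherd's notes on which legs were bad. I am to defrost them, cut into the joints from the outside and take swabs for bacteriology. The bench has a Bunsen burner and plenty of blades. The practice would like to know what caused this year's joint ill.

What will my swab actually pick up? The blade must cross dirty, woolly skin whose bacteria can multiply during the thaw. My instinct is to sear it, but a few seconds of heat probably won't reach everything under the wool. I could end up reporting the fleece's flora.

So the main thing is to disinfect before I flame. I'll thaw the lambs cold and do the joints before opening any body cavity. At each site I'll remove dirt, work 70% alcohol down to the skin, and wait until the wool is completely dry. With the bottle and wipes well clear, I'll flame for 2–4 seconds, cut with a new sterile blade, and rub the joint lining without brushing the wound edges.

Even then I expect some dirty plates. I'll therefore swab a sound-looking opposite joint first to see the background, remembering that it could be infected too. Heavy pure growth of a known pathogen from a damaged joint will count most.

I'm borrowing this from modest evidence in piglets, so I'll check the fraction of mixed cultures in diseased and control joints after my first batch.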